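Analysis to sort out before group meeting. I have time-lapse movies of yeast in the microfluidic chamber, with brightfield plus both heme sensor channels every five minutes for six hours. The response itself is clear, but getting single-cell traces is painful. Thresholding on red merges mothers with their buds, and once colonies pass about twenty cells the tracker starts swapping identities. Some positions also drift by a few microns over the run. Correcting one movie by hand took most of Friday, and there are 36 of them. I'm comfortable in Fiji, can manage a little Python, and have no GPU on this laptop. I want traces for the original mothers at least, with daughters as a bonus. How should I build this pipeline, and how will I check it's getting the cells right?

I'd use Cell-ACDC with YeaZ segmentation on brightfield, which separates buds far better than red thresholding. It has a correction interface and runs on a CPU, so I'd test one movie, then batch overnight.

First I'd remove drift with Fiji's Correct 3D Drift, applying identical shifts to all channels. Then I'd crop around the original mothers, track by overlap and correct only those, ending traces when identity becomes uncertain. Each trace is background-subtracted green over red. If crowding still wins, I'd try Cellpose with TrackMate.

To check, I'd compare against Friday's corrected movie and two crowded stretches from others, aiming for 95% of mothers without swaps. Sudden jumps in area, position or red intensity flag frames to inspect. For group meeting, a few verified movies will do, and daughters can wait.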